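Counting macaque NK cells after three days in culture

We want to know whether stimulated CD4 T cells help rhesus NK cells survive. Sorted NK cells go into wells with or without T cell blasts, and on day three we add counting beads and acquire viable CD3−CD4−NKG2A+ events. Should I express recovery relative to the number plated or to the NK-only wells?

Best answer: Either ratio needs a correct count first. Beside activated T cells, NK cells can acquire CD3 and turn CD4-dim, so your gate would score living cells as lost. Repeat the culture, loading the sorted NK cells with a tracking dye before adding blasts. Count viable dye-positive singlets whatever their CD3 or CD4 staining, and check that divided cells remain brighter than unlabelled ones. The evidence comes from human cells, where a third or more can become CD3-positive, so measure how many labelled macaque cells your old gate rejects.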